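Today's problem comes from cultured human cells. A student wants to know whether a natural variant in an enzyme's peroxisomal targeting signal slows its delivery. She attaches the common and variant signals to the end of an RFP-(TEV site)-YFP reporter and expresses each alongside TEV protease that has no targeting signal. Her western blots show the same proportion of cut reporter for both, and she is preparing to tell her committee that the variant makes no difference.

Find out where the red fragment ends up. That matters more than anything else she can do. If the cut comes first, RFP loses its targeting signal and stays in the cytosol. If import comes first, RFP stays in the peroxisome, whether or not it is cut later.

Why can't her blot tell us this? Peroxisomes accept folded proteins together with their binding partners, so the protease can probably travel in on the reporter and finish the job there. Both histories then give you the same band. Even a tenfold difference in import before cleavage can vanish, and neither a lysis control nor an import-deficient line will expose the problem.

So here is her procedure. First, she holds reporter expression steady and varies the protease about a hundredfold, with a protease-free sample as well. Second, she takes confocal images, checking that YFP is always punctate and that RFP is punctate without protease. Third, she picks one protease level at which both constructs give measurable red signal in both compartments. Fourth, she outlines peroxisomes using YFP, subtracts background, and divides mean peroxisomal RFP brightness by mean cytosolic brightness. Call that B. Fifth, she calculates the fraction imported before cleavage, f = Bv/(Bv + 1 − v), where v is the share of cell volume occupied by peroxisomes in her line. The higher f marks the faster signal.

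Treat those numbers as rough, because peroxisomes are barely resolved and their volume changes with culture conditions. Remember, too, that the evidence comes from budding yeast, and that protease entry is inferred. She should therefore check the ranking with the real enzyme, since neighboring residues matter, and with an independent assay. For example, she can tag an enzyme whose substrate stays cytosolic and ask which signal lowers its product more, relative to matched cells lacking PEX5.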